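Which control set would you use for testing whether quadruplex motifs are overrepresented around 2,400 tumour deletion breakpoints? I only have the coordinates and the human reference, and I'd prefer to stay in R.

I'd use random genomic windows matched to your breakpoints for chromosome, GC content and repeat content, since shuffled sequence loses the genome's natural clustering of G runs.

Take 500 bp either side of each breakpoint and draw a pool of about 500,000 equally sized windows with regioneR, excluding assembly gaps and blacklisted regions from both sets. Calculate GC with Biostrings, add UCSC RepeatMasker annotations, and select controls with matchRanges from nullranges. Match on distance to the nearest transcription start site too, using a TxDb package for your build.

Scan both strands with pqsfinder and report the odds ratio for containing a motif, bootstrapping by deletion because its two ends aren't independent. As a second control, shift the windows 10 kb either way, which roughly preserves regional effects such as replication timing.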